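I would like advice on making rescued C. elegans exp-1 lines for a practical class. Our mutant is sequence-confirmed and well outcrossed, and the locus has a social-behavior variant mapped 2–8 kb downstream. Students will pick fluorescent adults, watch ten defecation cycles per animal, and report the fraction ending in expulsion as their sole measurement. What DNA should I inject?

The usual concern with arrays is that some animals lose them, but your students will be selecting fluorescent carriers.

The downstream variant does raise the question of control from a distance. Mapping exposes only sequence that varies, so a construct drawn around it can omit shared DNA that a phenotype needs. That matters for exp-1 aggregation, where rescue calls for overlapping fosmids covering about 70 kb, probably to provide remote enhancers or avoid silencing. For that trait you would start wide and trim.

However, the trouble arises only when the measured phenotype depends on the omitted DNA. Your class measures defecation, which the compact 8 kb exp-1 genomic fragment rescues.

Use that fragment with your fluorescent marker in an ordinary injection. Establish three independent lines, confirm that expulsion is restored, and give the students wild-type and marker-only mutant animals to score alongside them.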